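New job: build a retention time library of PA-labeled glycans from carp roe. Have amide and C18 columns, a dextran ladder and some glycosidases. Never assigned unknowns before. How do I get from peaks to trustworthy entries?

Build a two-dimensional map, and trust an entry only when its retention on both columns, its mass and its digestion behavior agree. Amide retention mainly reflects size, while C18 separates isomers.

Start with PA-labeled standards, bought or made from IgG and RNase B, so that you learn on known answers. Your ladder must also be PA-labeled. Fix the gradients and temperature, run the ladder at the start and end of each day, and record glucose units (GU) rather than minutes. Excitation at 320 nm and emission at 400 nm are usual on C18, with about 310 and 380 nm on amide.

Then work through the roe, beginning with the ten largest peaks.

- Separate by charge if you can get an anion exchange column. Otherwise, compare the sample before and after sialidase and map the neutral forms first.
- Collect C18 peaks and rerun each on amide, since one peak often hides several glycans.
- Get a mass for each purified component, through a core facility if necessary. This gives composition but not linkage.
- Compare both GU values with published PA maps such as GALAXY, treating matches within about 5% as candidates.
- Digest stepwise, with a positive control and a tube without enzyme, and remap each product until you reach a known glycan.
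- Co-inject with an authentic standard where one exists, looking for a single symmetrical peak on both columns.

For each entry, record both GU values and their spread over three independent preparations, the mass, digest results, run conditions and a confidence grade. Reserve "confirmed" for standard matches or full structural evidence, and keep unknowns as numbered entries.

Fish eggs contain glycans missing from mammalian maps, so send resistant peaks for MS/MS rather than forcing a match. In zebrafish, a Galβ1-4Gal cap on Lewis x resists both bovine testis galactosidase and α1-3,4 fucosidase. Carp may or may not share it, so look for an extra antenna hexose before recording terminal galactose as absent. Eggs can also be rich in free glycans, which a control without the release step will reveal. Freeze plenty of one labeled pool now as your reference whenever a column changes.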